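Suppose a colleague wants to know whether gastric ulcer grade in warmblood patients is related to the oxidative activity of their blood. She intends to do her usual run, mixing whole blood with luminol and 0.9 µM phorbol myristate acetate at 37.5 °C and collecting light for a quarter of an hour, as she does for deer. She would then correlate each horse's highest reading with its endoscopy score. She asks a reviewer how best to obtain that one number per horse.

Her highest reading would simply be her last one. In such patients, under these conditions, the light peaks at around 50–60 minutes, so she would be correlating ulcer grade with a point on the rise, where a slow responder can look weak. She should read every 5 minutes and follow her first few samples for 90–120 minutes, then set the duration from those curves. Ninety minutes is a workable start. She should subtract a parallel buffer control and use a horse's maximum in the correlation only once its signal has clearly fallen.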